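The protein RPS10 normally marks the small ribosomal subunit. Split ribosomes with EDTA, however, and it drifts away, because withdrawing magnesium also loosens the RNA that holds it. The subunit is still recovered, minus its marker. A treatment aimed at one structure can remove vulnerable parts of another.

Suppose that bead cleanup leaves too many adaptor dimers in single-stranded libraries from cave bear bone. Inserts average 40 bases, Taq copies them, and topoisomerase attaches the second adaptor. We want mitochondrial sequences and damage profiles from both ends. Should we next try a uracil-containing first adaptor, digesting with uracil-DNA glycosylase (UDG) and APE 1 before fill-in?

This digestion would reach the sample as well as the waste. Anything sharing the targeted chemistry can then be lost, even while the bulk survives. Here UDG corresponds to EDTA, and the vulnerable markers are deaminated cytosines, which are uracils and read as C-to-T changes. Copying does not secure them, since the second adaptor joins the original strand and the copy remains unfinished. For unknown reasons, the 3′ signal vanishes while 5′ damage, yield and mapping rate look normal, so authentic DNA appears doubtful.

Unlike a released protein, this signal cannot be collected from another fraction. Order a short, HPLC-purified, 5′-phosphorylated first adaptor with a dSpacer, a stable abasic analogue, replacing the uracil, and omit both enzymes. This preserves damage at both ends. It suppresses dimers less well at very low input, so run a blank and an input dilution series.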